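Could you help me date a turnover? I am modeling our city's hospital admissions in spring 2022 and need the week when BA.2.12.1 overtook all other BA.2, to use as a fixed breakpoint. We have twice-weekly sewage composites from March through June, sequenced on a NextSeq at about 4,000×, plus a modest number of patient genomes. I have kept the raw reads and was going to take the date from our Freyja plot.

Your breakpoint depends on dividing a lineage from its own close descendant, which is where one barcode per lineage is least reliable. Circulating BA.2 genomes have mutations beyond their barcodes, and any shared with neighboring lineages can pull abundance across that boundary. Your crossing could move earlier or later. Sequencing at 4,000× does not prevent this, and bootstrapping will not expose it.

First, obtain a complete, lineage-labeled mutation-annotated tree covering that spring. Give it to WEPP with your reads, primer positions and reference, so that it selects individual haplotypes from the tree and estimates their proportions.

Next, total these into BA.2.12.1, including its BG descendants, and other BA.2. Check that no set of indistinguishable haplotypes straddles the division. Wherever one does, pool the groups and leave that sample out of the dating.

Finally, find where the new curves cross and compare with your patient genomes, allowing roughly a week's lag. Simulate near-equal mixtures of real genomes to gauge the remaining error, and run your admissions model across the dates that error permits.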